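Dear colleague,

Along an amyloid fibril run narrow grooves where the dye thioflavin T lodges and shines. When amyloid-beta assembles alongside a non-ionic amphipol polymer, the dye stays dim, though an electron microscope shows plenty of fibrils. Possibly the polymer lies over the grooves.

Something comparable happens to Siglec-1, an immune receptor that clings to sugars on its own cell. One good antibody overlooks part of the population until the sugars are digested away. In either setting, a weak signal is poor evidence that little is there, which brings me to your plan.

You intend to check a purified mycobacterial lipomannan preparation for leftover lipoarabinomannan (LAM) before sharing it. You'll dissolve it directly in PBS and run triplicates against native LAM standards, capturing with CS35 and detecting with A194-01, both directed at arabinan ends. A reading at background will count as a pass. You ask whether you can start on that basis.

Your pass depends on those ends being open, just as the dye needs its grooves. Many carry succinate esters, attached covalently, so dilution won't dislodge them. Native standards may allow for this when there is a signal to read, but they cannot rescue a trace that falls below background. You could pass a contaminated batch.

Purified LAM saturates this sandwich at about 8- to 10-fold lower concentration after mild alkaline deacylation, probably because the ends are freed. It loses its anchor lipids too, a handicap for sticking to plastic but no net handicap with your capture antibody.

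Please treat a test aliquot and the standards with 0.25 N NaOH, beginning with two hours at 37 °C, then neutralise and desalt. The benefit amid excess lipomannan needs checking, so carry LAM-spiked aliquots through with and without treatment. Establish the detection limit from the blank mean plus three standard deviations, and report any negative as below that limit.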